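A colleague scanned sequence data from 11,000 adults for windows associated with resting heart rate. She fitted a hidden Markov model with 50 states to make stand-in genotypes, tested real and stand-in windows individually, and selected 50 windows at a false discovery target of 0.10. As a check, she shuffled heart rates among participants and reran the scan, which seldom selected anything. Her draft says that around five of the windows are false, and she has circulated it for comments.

The estimate of five is not yet supported. Her stand-ins are hidden Markov knockoffs, and her scores are marginal p-values. That combination can run above its target at the recommended 50 states, and restricting it to common variants is no cure. Probably the knockoffs track nearby causal variants less closely than real null windows do, giving the real windows an unfair advantage. Shuffling removes all causal signal, so her check could not have detected this. The concern does not establish any failure with joint scores such as lasso coefficients.

The main revision is to calibrate generator and score together. She should keep her genotypes, simulate several hundred traits with known causal variants of plausible effect, and put each through the entire pipeline. The mean fraction of selected windows with no causal variant, taking empty results as zero, estimates the real error rate. Recomputing it at several distance tolerances will show how many errors merely border true loci.

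I also recommend replacing the generator with sequential regression, which is more dependable under marginal scoring.

1. Form clusters of tightly linked variants, and draw conclusions about whole clusters.
2. Fit each variant successively on correlated neighbors beyond its cluster, together with their completed knockoffs. Add reshuffled residuals to the fitted dosages, constructing five knockoff sets jointly.
3. Obtain −log10(p) from one identical test for every version of each window, controlling for ancestry principal components.
4. Subtract the median of the five lower scores from the top score to get the margin.
5. For each cutoff, count the real winners R and knockoff winners K whose margins reach it. Report the real winners at the lowest cutoff giving (1 + K)/(5 × max(1, R)) ≤ 0.10.
6. Verify that substituting a knockoff preserves correlations across clusters, and repeat the trait simulations.

If rerunning is impossible, the draft should give the simulated rate or acknowledge that the true rate may exceed the nominal 0.10.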